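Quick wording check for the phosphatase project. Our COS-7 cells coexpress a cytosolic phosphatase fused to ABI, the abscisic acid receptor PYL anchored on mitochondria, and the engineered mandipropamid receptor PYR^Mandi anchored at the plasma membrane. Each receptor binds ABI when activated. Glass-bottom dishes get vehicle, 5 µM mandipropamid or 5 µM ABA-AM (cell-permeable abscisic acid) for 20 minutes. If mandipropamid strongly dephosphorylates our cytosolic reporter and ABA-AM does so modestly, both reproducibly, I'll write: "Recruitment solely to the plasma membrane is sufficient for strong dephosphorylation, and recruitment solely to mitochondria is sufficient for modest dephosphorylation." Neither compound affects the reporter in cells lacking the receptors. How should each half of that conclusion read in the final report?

The word "solely" requires each compound to send the phosphatase to one location, in cells that contain both receptors. The receptor-free result excludes direct effects of either compound on the reporter, including effects of the ester's hydrolysis products. It cannot show which receptor a compound uses, so the two directions of cross-activation need separate consideration.

Mandipropamid binding depends on a pocket deliberately remodelled to accept it. Ordinary PYL lacks those substitutions, so appreciable mitochondrial recruitment at 5 µM is unlikely. Basal association with either receptor is covered by the vehicle comparison. Some phosphatase will remain cytosolic, but the claim concerns where it is recruited and does not require complete relocation.

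The reverse direction is less secure. PYR^Mandi was derived from an abscisic acid receptor, and gaining a new ligand does not guarantee complete loss of the old one. Its mutations should weaken the response to abscisic acid, but ABA-AM is hydrolysed to a charged product that can accumulate inside cells, so 5 µM in the dish does not cap the receptor's exposure. The predicted pattern makes this matter. If plasma membrane recruitment acts strongly, a small amount of it could produce the entire modest response, with mitochondrial recruitment contributing nothing. That artefact would be perfectly reproducible.

Imaging would not settle the matter, because bright mitochondria could obscure a thin but effective surface pool. Omitting PYL while retaining PYR^Mandi tests the suspect route directly, using the reporter itself.

The first half can stand with good confidence: "Recruitment solely to the plasma membrane is sufficient for strong dephosphorylation." The second should read: "ABA-AM causes modest dephosphorylation, although a contribution from plasma membrane recruitment has not been excluded." Cross-activation is a real but unproven risk. The original wording should be restored only if ABA-AM leaves the reporter unchanged in cells lacking PYL but expressing matched levels of PYR^Mandi and phosphatase.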